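## Mapped ridge signal spreads into the mesenchyme

When optical projection tomography scans of separately stained chick wing buds are warped onto one reference, dark NBT/BCIP stain for Fgf8 maps into the mesenchyme and overlaps Shh there. Yet Fgf8 is confined to the apical ectodermal ridge, the narrow epithelium rimming the bud. Reading that overlap as coexpression misleads you, because the genes occupy separate tissues.

In practical experience, dark stain can block the autofluorescence that records anatomy. Because the ridge supplies landmarks for warping, losing its outline is a possible cause of the overlap. Alternatively, the signal may already be wider than the ridge, or the mapping too coarse, so intact anatomy does not guarantee a correct boundary.

## Detect strong ridge expression with fluorescent tyramide

Use a peroxidase-linked anti-DIG antibody and an Alexa Fluor 568 tyramide kit. Follow the kit instructions, increasing volumes for whole embryos, and omit glutaraldehyde from fixation to minimise autofluorescence.

Tyramide maps confine Fgf8 more tightly to the ridge, with markedly less overlap with neighbouring Tbx3, although embryo stage may contribute to that advantage. Even with tyramide, warped data cannot reliably separate thin or touching layers. Confirm apparent coexpression there by in situ hybridisation on sections.

## Check boundaries in other epithelia

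Before trusting boundaries with another tissue or registration method, map markers of the epithelium and the directly adjoining mesenchyme, using a few embryos each. Match your experiment's darkest staining and its thresholds, because faint markers could hide the problem. Confirm that the markers occupy separate layers by hybridising stage-matched sections. If only the maps overlap, treat overlaps up to that depth as unresolved, and try tyramide. If the boundaries match, keep your staining protocol for that region. This check detects false overlap without identifying its cause.

## When NBT/BCIP is enough

The artefact is established for Fgf8 in stage 22 chick wing buds with landmark-based warping, and the tighter tyramide localisation at stage 24. Other thin epithelia may be vulnerable, with errors of different size or direction. Some overlap is real: Wnt5a shares the ridge with Fgf8, although maps can miss some of its expression there.

Keep moderate NBT/BCIP staining for mapping broad domains, where a small boundary error does not change the answer. Dark staining is fine for scoring a known ridge marker's presence in photographs. To map strong ridge expression against its neighbours, use tyramide, and let sections decide whether the genes share a layer.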